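When marked cells divide, whose division is it? In cold-exposed mouse brown fat, the macrophage stain F4/80 also catches dendritic cells. They probably account for most of the proliferation, which is nevertheless recorded under macrophages.

Listeria typing has a similar weakness. A PCR pattern taken to mean serotype 1/2b also arises in other serotypes whose marker genes have changed, so 1/2b is reported too often. Both tests select a wider group than their labels suggest.

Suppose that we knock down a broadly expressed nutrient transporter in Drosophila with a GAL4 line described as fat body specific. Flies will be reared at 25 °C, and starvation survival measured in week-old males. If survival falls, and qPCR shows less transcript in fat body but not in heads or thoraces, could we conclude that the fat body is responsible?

Whenever one marker decides membership, unsurveyed populations may share it and have their behaviour attributed to the named one. GAL4 is our marker, and a few gut cells or neurons could be the extra members. Whole heads would dilute a local loss, and the gut would go untested, so the fat body's role could be overstated.

That remains a suspicion for this line. In mice, though, the brown fat driver Ucp1-CreERT2 can recombine in a small part of the choroid plexus while hypothalamus, striatum and peripheral organs show normal target mRNA. Before drawing the conclusion:

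1. Cross the exact driver to a fluorescent reporter, matching age and temperature.
2. Survey whole animals and sections before selecting PCR tissues.
3. Test each labelled site separately for knockdown.
4. Name every extra site, and use an independent driver if one could explain the phenotype.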